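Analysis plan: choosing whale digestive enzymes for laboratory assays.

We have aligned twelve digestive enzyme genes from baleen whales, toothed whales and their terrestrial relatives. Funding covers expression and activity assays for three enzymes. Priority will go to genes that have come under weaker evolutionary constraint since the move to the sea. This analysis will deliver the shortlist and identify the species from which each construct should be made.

The usual screen would run RELAX across all whales and discard genes with K > 1. That could eliminate our best candidates, because toothed whales could drive significant intensification while baleen whales are relaxed, or the reverse.

Before rejecting any gene, we will therefore test each group separately, including its internal branches. Both runs will specify the same terrestrial reference and leave the other whales unlabelled. A gene qualifies if either group has K < 1 after multiple-test correction, and constructs will come from that group. Nonsignificant genes will remain undecided.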